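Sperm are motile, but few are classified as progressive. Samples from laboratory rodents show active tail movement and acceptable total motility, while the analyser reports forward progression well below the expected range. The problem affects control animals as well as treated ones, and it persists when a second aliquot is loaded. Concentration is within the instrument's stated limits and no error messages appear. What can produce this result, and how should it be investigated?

The likeliest cause is an unsuitable definition of progressive. Rodent sperm follow curved paths, so human straightness cutoffs of around 80% reject many healthy cells. Replay a control video with tracks overlaid. If cells advance but fail classification, load the species settings and validate the cutoff by eye, starting near 50% for mice. If tracks fragment or jump, adjust head detection, dilute further and record at 60 fps or more.

If cells really beat without advancing, suspect shallow chambers or heads sticking to glass. Use 80 to 100 µm chambers and medium containing 3 to 4 mg/ml BSA. That usually suffices for epididymal sperm, but ejaculated mouse sperm can stick despite BSA. For those, try agarose-coated glass and check that a fresh ejaculate swims freely on it.

Vigorous circling suggests hyperactivation, while sluggish beating suggests cooling. Compare a fresh sample at 10 and 60 minutes, verifying 37°C on the slide.

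Until resolved, score progression blind from videos.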